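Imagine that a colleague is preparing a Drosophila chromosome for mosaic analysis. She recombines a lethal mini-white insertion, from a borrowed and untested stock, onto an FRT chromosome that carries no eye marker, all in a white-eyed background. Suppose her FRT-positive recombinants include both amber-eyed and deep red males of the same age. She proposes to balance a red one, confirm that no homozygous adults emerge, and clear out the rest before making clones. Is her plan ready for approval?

Save a separate balanced line of every shade before anything is cleared out. Recombination onto an FRT chromosome can split two linked insertions just as backcrossing can, and amber and red males of equal age may carry different ones.

In the one mini-white stock where this is known, the darker eye belongs to an unintended insertion. Both insertions there are homozygous lethal, so her proposed check would pass either. The unintended line also has more target mRNA than wild type, with no established explanation. None of this makes her amber males correct, because pigment varies with insertion site.

She should prepare single-fly DNA from each line and amplify across the junction, using a transposon primer and a flanking-gene primer. A reaction inside the transposon will show that an element is present, and a genomic reaction will show that the DNA amplifies. The borrowed stock and the FRT strain belong on the same gel. If attributing a clone phenotype requires excluding another linked insertion, she should try mapping or copy-number measurement.

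Approve clone production only for a line with the junction product.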